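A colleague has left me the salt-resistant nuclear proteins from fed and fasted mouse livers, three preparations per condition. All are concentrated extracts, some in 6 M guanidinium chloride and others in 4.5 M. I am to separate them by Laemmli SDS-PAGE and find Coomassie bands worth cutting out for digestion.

I can try these without cleanup, although an uninterrupted run would leave precipitated detergent and excess salt disturbing separation. First I will equalize guanidinium at 3 M, adding one volume of water to the 6 M extracts and half a volume to the others. I will boil four parts sample with one part 5× Laemmli buffer and load promptly.

Cloudy wells need not mean lost protein. I will run at 80 V until precipitate has formed and dye has entered the stacking gel. Only then will I switch off, flush the wells, replace the running buffer, and resume.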